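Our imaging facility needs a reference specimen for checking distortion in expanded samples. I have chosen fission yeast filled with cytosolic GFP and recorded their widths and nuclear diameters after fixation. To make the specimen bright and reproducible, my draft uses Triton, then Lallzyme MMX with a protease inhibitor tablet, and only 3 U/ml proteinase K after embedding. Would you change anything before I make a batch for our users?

A reference must swell uniformly, and the tablet puts that at risk. With just 3 U/ml of active proteinase K, Lallzyme's own proteolysis likely does some of the necessary softening. Inhibited cells may resist expansion and create the very distortion you want to detect. Omit the tablet, and retain GFP by keeping detergent away until the walls are digested and polymerizing with 0.05% fresh glutathione. The evidence is only qualitative and concerns PMSF, so verify each batch for crisp cytosolic borders and roughly fivefold enlargement of both recorded dimensions.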